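Retinal flat mounts are made to count cells across the back of the eye. Dissection removes variable amounts of the edge, where cells are sparse, so totals come out low and densities high. Any specimen that loses an atypical region stops representing the original, even if it is measured perfectly.

**Exercise**

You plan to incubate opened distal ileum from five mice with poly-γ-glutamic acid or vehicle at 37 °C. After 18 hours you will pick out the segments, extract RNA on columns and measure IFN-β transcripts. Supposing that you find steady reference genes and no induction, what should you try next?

**Solution**

The segment, like the mount, is incomplete, having shed villi overnight. The retina cannot tell us the direction of the error, but here it is known: shed villi can show induction while the wall shows none. Unlike a ragged retinal edge, they are easily recovered, so you need not settle for comparing what remains.

Repeat the experiment, pairing segments within mice and matching for Peyer's patches, whose presence can mean a stronger villus response. Combine each well's medium with cold PBS rinses of the segment and well. A reasonable first spin is 500 × g for five minutes at 4 °C. Lyse the villus pellet immediately and analyse it apart from the wall. Turn to earlier times and agonist activity only if every fraction is flat.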